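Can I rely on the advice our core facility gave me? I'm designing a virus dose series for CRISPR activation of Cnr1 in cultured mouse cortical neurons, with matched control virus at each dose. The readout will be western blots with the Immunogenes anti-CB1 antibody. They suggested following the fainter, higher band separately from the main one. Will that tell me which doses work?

It's the first readout to try, but it isn't guaranteed. Activation raises that 45 kDa band roughly two- to fivefold without clearly changing the main 33 kDa band, so separating them keeps the response from being swamped. Outcomes differ from lab to lab, so test it in your series. Establish each band's linear range with twofold lysate dilutions, normalize to β-actin, and report each against its own dose-matched control mean. If only the upper band climbs, confirm your chosen dose with a second antibody. If neither climbs, change antibodies before rejecting any dose.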